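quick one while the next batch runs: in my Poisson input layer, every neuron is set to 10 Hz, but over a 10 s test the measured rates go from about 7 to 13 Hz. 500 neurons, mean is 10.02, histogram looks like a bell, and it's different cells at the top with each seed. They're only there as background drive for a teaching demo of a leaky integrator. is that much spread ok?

Yes, that is just the spread you should get from 500 Poisson neurons, and nothing needs fixing.

At 10 Hz for 10 s, each neuron fires 100 spikes on average. The standard deviation of a Poisson count is the square root of its mean, so that is 10 spikes, or 1 Hz in the measured rate. Among 500 neurons, the highest and lowest typically land about three standard deviations out, which gives your 7 to 13 Hz. Your mean of 10.02 is well within its standard error of about 0.045 Hz, and different cells coming top with each seed is what you'd expect when they all share the same underlying rate.

If you'd like to adjust how it looks for the demo, there are three easy options:

1. For a tighter histogram, record for longer. The spread shrinks with the square root of the duration, so 100 s gives a standard deviation of about 0.32 Hz and a range of roughly 9 to 11 Hz.
2. For a smoother membrane trace, use more inputs with smaller weights. Four times as many inputs at a quarter of the weight keeps the mean drive the same and halves the voltage fluctuations.
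3. For the same picture in every class, fix the random seed, so that the live run matches your slides.

The integrator itself only sees the summed input. If all 500 cells feed it with equal weights, that is a single Poisson stream of 5,000 spikes per second, and it makes no difference which cells happened to fire more. With a 20 ms membrane time constant, about 100 spikes arrive per time constant, giving a steady depolarisation with a little visible jitter.

The histogram would also make a good exercise: tell the students that every cell is set to 10 Hz and ask them to predict the range before you show it.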